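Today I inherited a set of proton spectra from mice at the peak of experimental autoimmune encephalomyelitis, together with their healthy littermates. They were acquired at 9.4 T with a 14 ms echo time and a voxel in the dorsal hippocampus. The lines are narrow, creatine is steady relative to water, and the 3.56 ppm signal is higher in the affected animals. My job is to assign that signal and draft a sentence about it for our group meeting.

I should assign it to myo-inositol and use our standard brain fit. I would hesitate with spectra from lumbar cord grey matter, where glycine is plentiful enough that it appears to dominate the same peak. These voxels are in the hippocampus, however, where glycine is low and myo-inositol is roughly twice as abundant, so the conventional assignment stands. After the routine fit checks, I will write that hippocampal myo-inositol is raised, consistent with a glial response. As usual, staining would be the way to confirm gliosis.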